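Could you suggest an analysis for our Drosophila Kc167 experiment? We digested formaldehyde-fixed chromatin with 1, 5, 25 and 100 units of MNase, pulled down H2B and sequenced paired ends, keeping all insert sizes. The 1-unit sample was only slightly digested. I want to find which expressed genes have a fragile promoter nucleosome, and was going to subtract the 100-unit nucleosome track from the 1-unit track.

That subtraction will miss particles already cut internally at 1 unit, leaving their promoters looking empty. Including all sizes lets intact nucleosomes drown them out.

Instead, take fragments under 140 bp and convert them to counts per million of each digest's short-fragment total. Call peaks in the 1-unit track. Keep those that avoid ordinary nucleosomes or are at least fourfold above that digest's separately normalized 140–200 bp signal. Then confirm that their short-fragment signal falls steeply toward 100 units. Such peaks within 200 bp upstream of start sites identify your promoters.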